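**Site filters and sampling plans**

A digested membrane complex that sediments normally is easily mistaken for a whole one. Yet a fragment rich in ligand label can remain near the top of the centrifuge tube, possibly loosened by detergent. Analysing only the main peak then exaggerates the other regions' shares. The evidence is thin, but illustrates how a tidy fraction can lack something important.

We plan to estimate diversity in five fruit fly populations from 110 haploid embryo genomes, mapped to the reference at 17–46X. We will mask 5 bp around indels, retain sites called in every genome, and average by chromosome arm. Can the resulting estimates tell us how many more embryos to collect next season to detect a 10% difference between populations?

That calculation rests on whatever survives 110 successive chances of rejection. When rejection is tied to the property being measured, survivors misrepresent the whole. Variable sites fail most often, so they are the fragment left up the tube, and the complete sites are the respectable peak. Expect to lose most variation and favour reference-like sequence. The tendency of shallow genomes to look too similar will be obscured, and the collection will be sized from distorted estimates. Before choosing a number:

1. Allow missing calls. Divide each pair's differences by all sites called in both, including invariant ones.
2. Plot depth against distance to the reference and to a fixed panel about equally related to all five populations.
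3. Keep genomes above the depth where distance flattens. About 25X is a guide, but derive your own.
4. Where a population has fewer than two such genomes, report diversity relative to similar-depth genomes from one well-sampled population.
5. Size the collection from the deep genomes, and budget to sequence new embryos above the cutoff.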